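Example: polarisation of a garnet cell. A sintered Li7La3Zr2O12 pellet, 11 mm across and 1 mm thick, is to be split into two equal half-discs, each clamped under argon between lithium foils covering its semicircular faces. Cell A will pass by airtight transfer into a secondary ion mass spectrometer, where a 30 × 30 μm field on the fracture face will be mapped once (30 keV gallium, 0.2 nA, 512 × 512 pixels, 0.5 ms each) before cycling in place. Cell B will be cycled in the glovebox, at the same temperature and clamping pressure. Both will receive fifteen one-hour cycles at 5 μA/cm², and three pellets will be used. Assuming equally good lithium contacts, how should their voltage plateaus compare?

Let's start with what the plateau measures: current density times the area-specific resistance of the electrolyte and both lithium interfaces. Each half-disc has about 0.475 cm² of electrode area and carries about 2.4 μA. Thickness, temperature, pressure and contact quality match, so we are left with the beam.

Could erosion and gallium implantation change the resistance? The map takes about 131 seconds and delivers 26 nC, or roughly 2 × 10¹⁶ ions/cm². That does damage the field, but only to a depth of roughly tens of nanometres. Even if we made it completely insulating to a full micrometre, we would obstruct 30 μm² of a conducting cross-section of nearly 50 million μm². That is under one part per million, whereas we would need around a percent to notice.

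Could the beam instead create a leak that lowers the voltage? A conducting patch 30 μm wide cannot bridge electrodes 1 mm apart. The delivered charge equals only about a hundredth of a second of cycling current, and the beam is off during cycling. We would thus see the same voltage whether the patch was damaged or pristine, so agreement says little about the patch itself.

We should expect essentially the same plateaus in A and B, within ordinary variation between halves, across all fifteen gentle cycles. For a rough conductivity of 0.1–1 mS/cm, the electrolyte contributes about 0.5–5 mV in either cell, with a matching interfacial contribution on top.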